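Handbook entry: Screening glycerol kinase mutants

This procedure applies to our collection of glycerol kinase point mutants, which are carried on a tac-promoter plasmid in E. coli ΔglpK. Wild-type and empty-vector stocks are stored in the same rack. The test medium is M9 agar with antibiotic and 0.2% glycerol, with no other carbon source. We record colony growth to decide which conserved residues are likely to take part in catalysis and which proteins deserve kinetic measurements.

1. Add IPTG at the usual concentration that gives good wild-type growth. Inducer has to be minimized in screens for trace nutrients such as biotin, where plenty of a barely active enzyme can sustain a colony. On these plates the kinase must process the cell's entire carbon supply, so ordinary induced scoring is suitable.
2. Wash the cells in M9 salts before streaking, because carried-over rich medium can support background growth.
3. Put both controls on every plate and incubate at 37 °C. Read the plate only when the wild type has grown well and the vector has not, which shows that growth depends on the kinase.
4. Streak in parallel on M9 glucose with antibiotic and IPTG. This bypasses the kinase and checks viability.
5. Shortlist mutants that grow poorly or not at all on glycerol. Give strong growers lower priority, since they must retain considerable activity.
6. Purify the shortlisted proteins, assess their folding, and compare their rates with the wild type over several concentrations. Instability can prevent growth just as a catalytic defect can.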